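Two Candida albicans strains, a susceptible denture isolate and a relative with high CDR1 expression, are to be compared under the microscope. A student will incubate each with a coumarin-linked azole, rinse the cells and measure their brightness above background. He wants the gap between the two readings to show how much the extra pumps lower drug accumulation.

Approximate brightness as loading multiplied by the fraction retained. The gap is then loading multiplied by the difference in retention, and it vanishes whenever loading fails. PBS, with or without glucose, supports rhodamine 6G staining but can leave this azole invisible, apparently because the cells are not growing. Therefore grow both strains in YPAD, add 1 µM probe there for two hours, and require a bright susceptible strain. Loading must also remain comparable, yet the drug can eventually promote its own entry, probably through membrane damage. Hence follow brightness over time and compare before any late upturn.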